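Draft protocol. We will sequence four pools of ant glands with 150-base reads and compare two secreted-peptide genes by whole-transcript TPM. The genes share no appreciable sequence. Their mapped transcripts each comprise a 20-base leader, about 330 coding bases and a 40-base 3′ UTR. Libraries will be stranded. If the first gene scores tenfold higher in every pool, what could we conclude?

Comments. Misassignment between related genes is the familiar concern, but these two have no shared sequence to confuse an aligner.

A score for an entire molecule is being credited to one portion, which exaggerates that portion if the rest supplies much signal independently. Peptide genes with long 3′ UTRs can collect most of their reads there, earning a high TPM with little coding RNA. These genes offer no room for that. Both UTRs are much shorter than a read, so any full-length read on either transcript is mostly coding sequence. The ordinary interpretation holds.

1. Calculate whole-transcript TPM as drafted.
2. Report the ratio between the genes in each pool, with its spread.
3. Conclude, if the result is as supposed, that the first gene has roughly ten times as much peptide-coding RNA.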